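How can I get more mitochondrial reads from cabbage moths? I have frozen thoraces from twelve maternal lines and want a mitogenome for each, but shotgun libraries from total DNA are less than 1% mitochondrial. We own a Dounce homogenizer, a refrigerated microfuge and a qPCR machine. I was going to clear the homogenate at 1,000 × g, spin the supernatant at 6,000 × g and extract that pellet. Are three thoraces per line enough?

**Best answer:** Three is a reasonable input, but you would be extracting the wrong pellet. In moth thorax, plenty of nuclear DNA stays suspended at 1,000 × g and comes down at 6,000 × g. Expect that pellet to be no richer in mtDNA than whole tissue, and possibly poorer.

Homogenize in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8, and reserve a little. Do both your planned spins, **keeping the supernatant each time**. Then spin at 13,000 × g and extract that pellet. Each spin takes 10 minutes at 4 °C.

These forces rest on evidence from one species, so first try middle spins of 2,000, 4,000, 6,000 and 8,000 × g on a split sample. Compare the middle pellets, final pellets and reserved homogenate by qPCR for a mitochondrial gene and a single-copy nuclear gene. Pick the force giving the best final mitochondrial-to-nuclear ratio with enough DNA for a library. Confirm by pilot sequencing, and expect most reads still to be non-mitochondrial.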